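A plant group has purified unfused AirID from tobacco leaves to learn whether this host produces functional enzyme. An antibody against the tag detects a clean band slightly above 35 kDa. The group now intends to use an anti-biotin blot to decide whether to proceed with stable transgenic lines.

A biotin band requires both catalysis and an accessible lysine. BioID and TurboID supply both, so they label themselves. Active unfused AirID gives no detectable self-band, possibly for want of such lysines, although bait fusions can become labelled. Active and dead preparations therefore predict the same blank.

To separate them, supply the lysine. Incubate the preparation with biotin, ATP and a differently sized AviTag protein. Substrate signal above a no-enzyme control then implies catalysis. Evidence for the missing band comes from other hosts, so include an enzyme-only lane to check it here.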